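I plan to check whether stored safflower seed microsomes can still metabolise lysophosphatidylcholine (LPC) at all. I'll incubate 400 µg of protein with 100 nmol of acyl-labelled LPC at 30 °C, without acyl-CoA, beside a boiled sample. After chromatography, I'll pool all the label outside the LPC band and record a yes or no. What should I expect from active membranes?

Spontaneous breakdown is the obvious concern, but your boiled sample accounts for that.

What catches my eye is the heavy input, since forcing a step can shrink the yield of a particular product. Bacterial extracts, for instance, make less protein when the cells have been sonicated too hard. In your system, LPC far above the native 14 nmol/mg or so may redirect label from phosphatidylcholine to free fatty acid.

That may well happen in your tubes, but it misleads only someone who needs to know which product forms. Fatty acid, phosphatidylcholine and diacylglycerol all land in your pooled count, and any of them means yes. Go ahead with 100 nmol, and expect active membranes to put more label outside the LPC band than boiled ones do.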